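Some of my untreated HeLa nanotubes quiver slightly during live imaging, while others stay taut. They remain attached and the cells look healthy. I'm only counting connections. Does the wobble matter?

No, the wobble doesn't matter for counting. Thin membrane tubes move with thermal motion and small currents in the medium, and slacker or longer ones quiver more than those under tension. Quivering also suggests that a tube is suspended above the glass, which is one of the usual criteria for a nanotube.

Count both kinds, provided each runs continuously between two cells and sits clear of the substrate in a z-stack. Apply your usual exclusions, such as division bridges with a midbody, and report connections per cell or the percentage of cells connected.

If the movement blurs faint tubes, shorten the exposure to around 50 to 100 ms and check neighbouring frames so you don't miss them or count them twice.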